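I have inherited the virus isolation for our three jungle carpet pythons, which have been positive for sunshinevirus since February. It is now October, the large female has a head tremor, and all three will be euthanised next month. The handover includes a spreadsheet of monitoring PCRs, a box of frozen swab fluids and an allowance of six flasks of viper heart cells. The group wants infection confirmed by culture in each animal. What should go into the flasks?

I should culture each python's highest-load oral-cloacal swab, plus its pooled liver and kidney from necropsy. That means ranking all its swabs by qPCR, spring included, because shedding fluctuates. I will vortex and clarify the best, filter it at 0.45 µm, and use antibacterial and antifungal medium. The organs need homogenising and clarifying. The tremor makes brain tempting, but this late even damaged brain is unlikely to yield virus, so it goes to histology. Support for this ranking is limited, so I will freeze spares and retest any failures.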